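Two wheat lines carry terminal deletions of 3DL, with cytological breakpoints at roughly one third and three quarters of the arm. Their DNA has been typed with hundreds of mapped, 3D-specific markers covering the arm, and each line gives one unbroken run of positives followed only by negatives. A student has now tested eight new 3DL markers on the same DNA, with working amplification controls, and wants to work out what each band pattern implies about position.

PCR reports whether a sequence exists anywhere in the genome, while cytology reports how much of one chromosome remains. For a marker at position x and a break at b, a band therefore means either that x < b or that the sequence survives despite lying beyond the break.

The second possibility matters in a stock such as 1AL6, which retains some distal markers that 1AL3 lacks even though its arm is nominally shorter. Such retention shows up as positives beyond the breakpoint and as losses that fail to nest.

In these 3DL lines, dense typing shows no positives beyond either break, so the losses of the shorter arm include all those of the longer. The second possibility can be set aside, and a band means x < b.

Call the breaks b1 and b2, with b1 nearer the centromere. Bands in both lines give x < b1. A band only in the b2 line gives b1 < x < b2. No band in either gives x > b2. The student can bin all eight markers directly.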